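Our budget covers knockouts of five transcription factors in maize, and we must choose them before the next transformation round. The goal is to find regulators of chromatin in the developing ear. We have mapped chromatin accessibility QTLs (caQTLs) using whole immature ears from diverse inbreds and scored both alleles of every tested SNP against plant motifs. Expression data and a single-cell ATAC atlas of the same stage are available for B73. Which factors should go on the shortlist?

The shortlist depends on which motifs show excess disruption. Ears contain many cell types, and each specialized factor generates caQTLs only where it operates. Averaging over all peaks shrinks that excess, steering your knockouts toward ubiquitous factors.

To undo the averaging, take each cell type's open regions from the B73 atlas. Those regions have their own baseline motif content, so draw both caQTLs and non-associated SNPs from inside them. Compare disruption rates by Fisher's exact test, correcting across motifs and sets. Weigh these hits alongside pooled ones, since gains are not assured, and shortlist matching factors expressed in the relevant cells.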